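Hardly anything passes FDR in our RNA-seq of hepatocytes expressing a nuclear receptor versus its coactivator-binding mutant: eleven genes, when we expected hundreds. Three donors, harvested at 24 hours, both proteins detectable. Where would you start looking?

I'd start with whether donor is in the statistical model. Hepatocyte donors differ enormously, and an unpaired analysis can bury a good response. Look at a PCA: if samples group by donor, fit donor plus construct in DESeq2 or edgeR, using raw counts with low-expression genes filtered out. Then plot five to ten known targets for each donor separately, which helps distinguish the remaining possibilities.

- The receptor may not have been active. If targets are flat against an empty-vector control, check whether it needs an agonist and whether it reaches the nucleus. Without ligand, many receptors recruit little coactivator, so the mutation has little to disrupt.
- One sample may be swapped or poor. If two donors agree and the third reverses, check the mutation directly in the reads, along with depth and mapping rate. One swap among three pairs can erase nearly everything.
- Both constructs may be activating. If targets rise with both, overexpression may be compensating for weaker binding, or the receptor may be working through AF-1. Lower the dose and confirm the defect in a reporter assay.
- Too few cells may express the constructs, or endogenous receptor may already saturate the response. A blot won't show the fraction positive, so stain for the tag. If endogenous activity is high, knock it down and express resistant constructs.

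Look at the eleven genes and the p-value histogram too. Known targets, a peak near zero and fold changes that agree across donors suggest a real but underpowered effect. In that case, ranked gene set testing can get useful results from these data, and reaching five or six donors will help more than deeper sequencing.

Before paying for more libraries, run a qPCR pilot with empty vector, wild-type and mutant, with and without agonist if there is one, at 24 and 48 hours. If your 24 hours was counted from transduction, the proteins may only just have accumulated. Sequence whichever condition separates them best.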